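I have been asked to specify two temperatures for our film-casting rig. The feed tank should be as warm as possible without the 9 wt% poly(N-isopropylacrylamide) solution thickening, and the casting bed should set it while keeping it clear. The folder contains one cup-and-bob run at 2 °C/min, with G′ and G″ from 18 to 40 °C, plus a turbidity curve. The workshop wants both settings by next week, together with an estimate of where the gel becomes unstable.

The tank and bed will sit at steady temperatures, so I need limits that do not depend on a ramp. This single fast curve cannot supply them. My instinct is to adjust it downward for a lagging sample, yet it could already be low if the sensor is inside a bob warmed through the solution. The display error is about the rate multiplied by the sample's lag minus the sensor's lag, so either sign is possible. A falsely low gel point could leave the film liquid on the bed.

Most of my time therefore goes to ramps at 0.2, 0.4, 1 and 2 °C/min, at 5 rad/s. I will reload each time, since associations linger after cooling, and keep only the slow rates whose onsets coincide. Support for the downward shift is narrow, other labs have mixed findings, and its cause is unconfirmed. I will put a thermocouple in the liquid to see what ours does.

For the tank, I will verify that the slow G′ upturn is unchanged between 1 and 30 rad/s, then set the temperature below it with room for controller swings. That upturn is a pre-gel onset, so it cannot also serve as the bed setting.

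For the bed, I need isothermal sweeps showing where tan δ is flat across frequency. The phase angle there, in radians, gives n = 2δ/π. I can then locate gelation on the slow ramp where G′/cos(nπ/2) equals G″/sin(nπ/2). The unscaled crossing could miss by several degrees. The bed belongs above gelation and below clouding, which I will confirm with a held sample.

If gelation does come first, I can estimate the instability limit, or spinodal, from [G″²/(G′T)]^(2/3) versus 1/T, using kelvin. Cluster growth distorts the early slope, so I will extend only the final straight section between gelation and clouding to zero and invert that intercept. I will compare it with the local dip in G″ and label it approximate, since scattering may give a somewhat different value.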